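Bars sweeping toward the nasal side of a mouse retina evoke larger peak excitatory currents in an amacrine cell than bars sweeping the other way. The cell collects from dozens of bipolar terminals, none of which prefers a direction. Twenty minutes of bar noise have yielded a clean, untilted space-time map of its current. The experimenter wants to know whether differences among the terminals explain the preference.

Answering no would overlook spatial differences, which in models rival kinetic ones.

Give input i the spatial profile sᵢ(x) and time course hᵢ(t). The electrode measures M(x,t) = Σsᵢ(x)hᵢ(t). With shared kinetics, this becomes h(t)Σsᵢ(x), which is untilted whatever the individual shapes.

You must therefore measure the terms before they are added. Image each terminal's glutamate during bar noise at several orientations, and regress width, orientation, surround and kinetics on position. Check that the summed fits predict held-out motion, then equalize each property and measure the selectivity lost.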